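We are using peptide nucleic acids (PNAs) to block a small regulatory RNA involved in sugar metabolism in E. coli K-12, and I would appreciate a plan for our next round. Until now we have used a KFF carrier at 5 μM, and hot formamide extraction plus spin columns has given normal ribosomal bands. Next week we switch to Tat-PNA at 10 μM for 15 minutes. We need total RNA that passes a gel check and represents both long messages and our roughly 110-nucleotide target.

The switch from KFF to Tat is what catches my eye, because your extraction has only been proven with the old conjugate. With Tat-PNA in the culture, hot formamide can yield 23S and 16S rRNA that runs at a distinctly different apparent size, and spin columns do not put it right. You could easily mistake that for ribosome damage. Neither your KFF gels nor a trial with unconjugated Tat can exclude it, so qualify the preparation with the complete Tat conjugates. I would move to gentle enzymatic lysis as follows.

1. Grow cells to mid-log phase and dilute to about one million per mL. Allow 5 mL each for targeting Tat-PNA, scrambled Tat-PNA, free Tat and an untreated control, and double that to provide a formamide comparison.
2. At 15 minutes, add RNAprotect Bacteria and let the samples stand for 10 minutes. Divide each in two and collect the cells at about 21,000 × g (20 minutes, 4°C).
3. Take one set through your current lysis. Incubate the other in pH 8.0 TE with lysozyme at 0.5 mg/mL for 5 minutes on the bench, giving it three quick vortexes.
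4. Add 3.5 volumes of RLT, then 1.5 volumes of absolute ethanol per volume of that mixture. Purify both sets on miRNeasy columns.
5. Load matched amounts, between 60 and 100 ng, on a 7 M urea, 6% polyacrylamide gel and stain with SYBR Gold.

Accept a preparation when its treated and untreated rRNA bands line up. An offset that appears with the scrambled sequence too, and disappears with lysozyme, comes from the extraction.

Keep the ethanol at 60%, since standard RNeasy cleanup at 35% can lose RNAs of your target's size. TRIzol can under-recover those above 1,000 nucleotides. These expectations come from dilute cultures of one Salmonella strain, so let your own comparison decide for K-12.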